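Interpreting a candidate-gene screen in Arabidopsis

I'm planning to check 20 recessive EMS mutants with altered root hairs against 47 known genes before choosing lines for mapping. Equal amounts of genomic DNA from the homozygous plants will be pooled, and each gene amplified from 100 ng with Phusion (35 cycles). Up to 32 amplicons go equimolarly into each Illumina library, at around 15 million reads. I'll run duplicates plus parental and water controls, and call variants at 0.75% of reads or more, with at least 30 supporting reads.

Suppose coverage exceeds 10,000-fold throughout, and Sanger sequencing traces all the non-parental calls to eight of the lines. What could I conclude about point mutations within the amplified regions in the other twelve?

A negative result depends on whether a mutation in one line would reliably be seen. One homozygote among 20 contributes 5% of the alleles, or at least 500 expected reads at this coverage, against cutoffs of 0.75% and 30 reads. A line would have to be underrepresented nearly sevenfold to disappear, which is unlikely with equal DNA inputs.

Template sampling and PCR saturation could distort that fraction. However, 100 ng contains roughly 700,000 haploid genomes, about 35,000 per line. Amplification will probably plateau before cycle 35, but alleles differing by one internal base share primers and plateau together, preserving their proportions.

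A mutation under a primer could cause dropout. At a rough EMS density of one mutation per 100–300 kb, about 50 primer bases would be hit in fewer than one in a thousand amplicons per line, so this is negligible.

The other twelve lines therefore very probably carry no new point mutations in the sequence between the primers, and are sensible choices for mapping. This does not establish that they identify new genes, since unamplified regulatory sequence, large deletions and rearrangements remain untested.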